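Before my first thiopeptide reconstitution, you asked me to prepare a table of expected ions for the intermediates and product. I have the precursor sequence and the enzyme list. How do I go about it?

Build a spreadsheet that starts from the precursor's neutral monoisotopic mass and applies each enzyme's mass change in turn. Use the construct you actually purified, including tags, cleavage scars and any loss of the initial methionine. Mark the leader and core, then count the core's Cys, Ser and Thr residues, using the natural product's structure, if known, to assign their fates.

Subtract 18.0106 for each cyclodehydration and another 2.0157 for oxidation, making 20.0262 per azole. Each Ser/Thr dehydration also subtracts 18.0106, through a glutamylated intermediate 129.0426 heavier than its substrate. Azolines and dehydrations therefore look identical by mass.

For a pyridine-forming macrocyclase, subtract another water and split the molecule in two. The leader leaves as a C-terminal amide, 0.9840 lighter than the ordinary peptide, so the product is the fully modified precursor minus water minus that leader amide. List both pieces. Then apply any tailoring, such as adding 14.0157 for methylation or 15.9949 for hydroxylation, or subtracting 46.0055 for oxidative decarboxylation.

Give each species a row, with columns for enzymes required, formula, neutral mass and m/z, calculated as (M + 1.00728z)/z. Cover charges of about 3 to 10 for precursor and leader, and 1 and 2 for the product, along with its sodium adduct (M + 22.9892). Include every partial azole and dehydration count, plus the cyclized product one or two waters either side, since first reactions often give mixtures. If the macrocyclase is omitted or added late, extend the dehydration count to every core Ser/Thr left after azole formation, because normally spared sites may have time to react.

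For the large species, also list the most abundant isotope peak from a calculator such as enviPat, because the monoisotopic peak may be barely visible. Finally, check your native product row against the published product formula, if there is one. A mismatch of 18 or 2 usually means a miscounted step, while 1 or 17 points to the leader cleavage.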